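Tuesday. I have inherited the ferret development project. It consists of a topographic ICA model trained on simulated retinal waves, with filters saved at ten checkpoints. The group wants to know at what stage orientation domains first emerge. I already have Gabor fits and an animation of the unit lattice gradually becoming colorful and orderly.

What would count as emergence? The lattice is only a cortex if retinotopy is smooth throughout, and this model's is just local. My animation could become orderly while orientations stay intermingled in the visual field.

So I'll replot every checkpoint with well-fitted units at their receptive-field centers, unsmoothed. Per orientation class, I need D = Σ p log(pB), where p is the share of centers in each of B equal bins and B roughly equals class size. Unless D clearly exceeds both random placement and orientation shuffles, I have no onset to report.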